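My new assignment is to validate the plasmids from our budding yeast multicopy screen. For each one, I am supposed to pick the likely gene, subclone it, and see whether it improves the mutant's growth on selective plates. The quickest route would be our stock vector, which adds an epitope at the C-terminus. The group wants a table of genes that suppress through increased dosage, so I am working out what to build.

The stock vector cannot settle this. With Sgv1, a C-terminal tag or a tail read from library vector sequence creates suppression that the normal gene lacks. My genes could do likewise, making a tagged retest falsely reassuring.

I will sequence both junctions of every insert and translate outgoing frames to the first stop, recording lost and added residues. Wherever the evidence involves truncation or tagging, I will clone the intact, untagged gene with native promoter and 3′ UTR into the library backbone. It goes beside empty vector, the original plasmid and any tagged version. Comparable rescue earns a table entry.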